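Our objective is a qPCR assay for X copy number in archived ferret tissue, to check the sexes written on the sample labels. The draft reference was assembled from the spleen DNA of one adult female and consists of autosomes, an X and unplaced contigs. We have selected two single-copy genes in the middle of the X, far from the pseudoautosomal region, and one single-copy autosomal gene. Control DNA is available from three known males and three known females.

The amount of a locus in genomic DNA reflects its copy number. Females and males carry X-specific loci at 2:1, autosomal and pseudoautosomal loci at 2:2, and Y-specific loci at 0:1.

Chromosome labels can mislead when a reference comes from a male, because his Y sequence may be built into the X or an autosome. In that case, targets need checking against local female-to-male read depth. Our reference came from a female, who had no Y to misplace. We will therefore use the annotated coordinates and validate the assay in the ordinary way, without sequencing to search for Y blocks.

1. Design primers for short amplicons of similar length in all three genes. Avoid repeats, and search the assembly to confirm that each pair has one predicted product.

2. Run a dilution series for each pair. Require similar efficiencies close to 100% and a single melt peak.

3. Amplify the six controls in triplicate with equal DNA input, alongside no-template wells.

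4. For each animal and X target, calculate ΔCt = Ct(X target) − Ct(autosomal target). Subtract the mean ΔCt of the male controls to obtain ΔΔCt. Estimated X copy number is 2^(−ΔΔCt).

5. Confirm that the controls form two separate groups. Males should be near one copy. Females should be near two, with a normalised Ct about one cycle earlier. Redesign any assay that does not separate them.

6. Run the archived samples in triplicate, with controls of both sexes on every plate. Assign a sex only when both X targets agree with the same control group.

7. Repeat samples with late, inconsistent or intermediate values from a fresh extraction, and report them as undetermined if they remain unclear.

The final table will give each sample's two copy-number estimates, its assigned sex and any disagreement with its label.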